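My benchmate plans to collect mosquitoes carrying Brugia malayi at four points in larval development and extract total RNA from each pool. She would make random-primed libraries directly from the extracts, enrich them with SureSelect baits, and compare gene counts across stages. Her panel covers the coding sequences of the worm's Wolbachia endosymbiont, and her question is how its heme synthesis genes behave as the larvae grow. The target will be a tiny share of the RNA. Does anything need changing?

The plan is sound. Material like this causes trouble when the baits target the nematode's own transcripts. Captures from total RNA then carry abundant rRNA, and selecting poly(A) RNA first cuts the sequencing needed severalfold. Experience differs among labs, so someone with a worm panel should check that in a pilot.

Her baits, however, target a bacterium. Wolbachia messages lack the long, stable poly(A) tails that oligo(dT) beads collect, so selection would throw away what she wants to measure. Total RNA is the correct input, and about nine in ten Wolbachia reads from such a capture are coding, even when the bacterium is extremely scarce.

She can size the run in the ordinary way, dividing her desired coding counts by 0.9 times the fraction of reads that map to Wolbachia. Subsampling the finished data will show whether gene detection has leveled off. She should go ahead and make total RNA libraries for all four stages as proposed.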